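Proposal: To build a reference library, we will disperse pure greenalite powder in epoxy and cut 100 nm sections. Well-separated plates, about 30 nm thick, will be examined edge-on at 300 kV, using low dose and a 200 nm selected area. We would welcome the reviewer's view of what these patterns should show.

Review: A small grain buried in a thicker section raises the question of what else diffracts. A crystalline host can overwhelm the grain's reflections and diffract them again into misleading positions. This happens to greenalite in chert, where one lets the beam amorphize the more sensitive quartz before recording a pattern for indexing.

Those effects require a second lattice, however, and epoxy has none. It contributes only diffuse scattering, so expect sharp greenalite spots on a smooth background.

Keep the low-dose procedure as written. The patterns should show the 7.2 Å basal spacing and, in suitable orientations, the roughly 23 Å superlattice that distinguishes greenalite from related layer silicates. Set the camera length to resolve spots 0.43 nm⁻¹ apart.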